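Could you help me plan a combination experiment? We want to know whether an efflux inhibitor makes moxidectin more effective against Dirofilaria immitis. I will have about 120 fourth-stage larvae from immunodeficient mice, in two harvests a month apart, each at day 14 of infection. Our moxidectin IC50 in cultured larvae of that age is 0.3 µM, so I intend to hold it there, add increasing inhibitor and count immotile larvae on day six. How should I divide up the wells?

An IC50 like yours comes from larvae that feeder cells keep moving without supporting normal growth. They stay short, often moult incompletely and deteriorate internally. Probably because of that frailty, they are paralysed by far less drug than larvae raised in a host. Expect your mouse-reared midpoint to be in the tens of micromolar. At 0.3 µM, even an inhibitor that improved potency tenfold could appear useless, so spend the first harvest finding the right anchor dose.

1. Before harvesting, check moxidectin for precipitation in complete medium under assay conditions. You want to reach 300 to 1,000 times your cultured IC50 if it stays dissolved.

2. Allocate about eight larvae each to vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Add 200 µM only if it is soluble. Give the vehicle wells the highest solvent level used, and report concentrations as nominal.

3. Run age-matched cultured larvae of the same isolate in the same medium, including their usual lower doses. Record length and moulting for both groups. Evidence for the size of the shift is thin, and this will show what it is in your hands.

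4. Fit day-six percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration. Check that observations lie on both sides of 50%. If none reaches it, report only that the IC50 exceeds the highest usable dose. With no upper plateau, call it approximate.

5. With the second harvest, test vehicle, inhibitor alone, moxidectin alone near its new IC50, and the combination. If you obtained only a lower bound, use the highest soluble dose and treat a negative result cautiously. Check that the mixture also stays dissolved.

Needing this much drug for paralysis does not itself mean that your isolate is resistant or that treatment would fail in animals.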